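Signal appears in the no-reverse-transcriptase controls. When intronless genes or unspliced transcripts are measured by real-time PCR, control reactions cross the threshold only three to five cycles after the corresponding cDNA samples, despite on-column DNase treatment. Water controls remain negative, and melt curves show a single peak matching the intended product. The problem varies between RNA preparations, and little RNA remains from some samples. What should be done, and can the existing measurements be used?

Residual genomic DNA is the likeliest cause, since on-column digestion is often incomplete. A gap of three to five cycles means DNA contributes roughly 3 to 12% of the signal.

1. Confirm with intergenic primers on the no-RT controls. If these are negative, suspect amplicon carryover and replace extraction reagents.
2. Digest in solution with TURBO DNase for 30 minutes at 37°C, then inactivate with its removal reagent.
3. For scarce samples, use ezDNase in the reverse transcription tube, avoiding cleanup losses.
4. Aim for a gap above five cycles, ideally ten, and load future columns more lightly.

Existing measurements can support large changes. Subtract each sample's input-matched no-RT signal as a linear quantity before normalising, and report the correction. Repeat measurements where conclusions depend on small differences or near-background baselines.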